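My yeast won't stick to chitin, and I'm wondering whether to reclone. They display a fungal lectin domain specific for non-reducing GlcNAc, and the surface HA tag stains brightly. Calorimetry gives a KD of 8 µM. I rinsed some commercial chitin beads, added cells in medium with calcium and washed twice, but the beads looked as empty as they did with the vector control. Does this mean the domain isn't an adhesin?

Before recloning, partially digest the beads with chitinase. Your lectin needs chain ends, and untreated beads probably expose too few for several bonds to hold a cell. Cutting the chains supplies more.

Try mixed endo- and exochitinases at 0.1–1 mg/mL, pH 6 and 25 °C, sampling at 15, 60 and 240 minutes. These settings are unvalidated, so pick the lightest effective treatment that leaves beads whole. Rinse away the released sugars, which compete. Then compare both strains on digested and untreated beads. If ends were limiting, only displaying cells on digested beads should attach strongly.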